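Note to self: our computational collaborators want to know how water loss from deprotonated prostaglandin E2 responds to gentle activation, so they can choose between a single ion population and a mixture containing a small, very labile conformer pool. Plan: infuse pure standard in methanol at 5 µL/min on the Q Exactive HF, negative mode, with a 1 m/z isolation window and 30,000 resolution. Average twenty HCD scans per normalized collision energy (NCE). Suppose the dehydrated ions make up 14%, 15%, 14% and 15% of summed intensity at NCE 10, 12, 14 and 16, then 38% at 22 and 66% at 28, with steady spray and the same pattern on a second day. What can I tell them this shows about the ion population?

You have about 15% water loss at four successive settings, followed by a steep rise. It is tempting to picture a fragile pool that is already exhausted at NCE 10, with the remaining ions reacting later. That reading assumes that the ions actually received increasing activation across the plateau.

Steady spray, averaging and agreement on a second day make random fluctuation unlikely, although they would preserve any systematic effect. A pure standard and high resolution argue against an unrelated interfering peak. Water loss in the source is also a poor explanation, since isolating m/z 351 rejects previously formed ions at 333 and 315. The products you see probably arise after selection.

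Now consider what NCE means. It is a requested setting that the software converts into an accelerating voltage according to mass and charge. Ions still need a minimum offset to enter and be trapped in the HCD cell. For a light, singly charged precursor, several low settings could therefore produce the same applied energy. Transfer and trapping also supply some activation regardless of the setting.

Deprotonated prostaglandin E2 has a beta-hydroxy ketone that loses water readily. A single population receiving the same minimum activation four times could thus give 14%, 15%, 14% and 15%, then fragment further once the requested energy exceeds that floor. A labile subpopulation could give the same curve, but it would have to remain distinct despite the flexibility of this ion.

I would tell your collaborators that water loss occurs at the lowest settings and increases by NCE 22, but that the plateau does not distinguish their models and should not be fitted as a 15% conformer pool. Before sending the curve, check the applied collision energy in electronvolts in the scan records, and merge settings that share a value into one point. I think an instrumental floor is the likelier explanation, and I am very sure that these numbers alone do not establish two populations.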